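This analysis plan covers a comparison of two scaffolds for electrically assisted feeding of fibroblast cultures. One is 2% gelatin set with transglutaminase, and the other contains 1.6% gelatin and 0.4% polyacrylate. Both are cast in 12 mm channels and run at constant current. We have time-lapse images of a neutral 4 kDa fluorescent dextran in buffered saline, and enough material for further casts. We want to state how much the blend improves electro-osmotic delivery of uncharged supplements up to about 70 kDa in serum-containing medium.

The primary outcome will be a separate blend-to-gelatin mobility ratio for each tracer size. The existing images cannot supply a general improvement factor, because even gels this dilute can treat large and small molecules differently. Across our size range, mobility could fall by about half in gelatin while rising by about half in the blend. The small tracer would then understate the benefit for the largest supplements roughly threefold.

1. We will run 4, 10 and 70 kDa neutral dextrans in both scaffolds, using at least three channels per gel for each size.
2. All runs will use the culture medium, since serum can lower mobility substantially relative to saline.
3. We will measure resistance R and calculate E = IR/L, where I is current and L is 0.012 m. Equal currents do not give equal fields in different gels. We will recheck R during long runs, as a rise may indicate polyacrylate loss.
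4. Each front will be tracked with the field on, then equally long with it off to estimate diffusion. Apparent mobility will be μ = (v_on − v_off)/E.
5. We will plot μ against size for each scaffold without constraining the direction of either slope.
6. For each gel, we will calculate S = μ(70 kDa)/μ(4 kDa) and its uncertainty. Because ratio_large = ratio_small × S_blend/S_gelatin, a shared ratio will be reported only if the S values agree within error.
7. Size-dependent values will be labeled tracer transport rather than fluid velocity. A faster large tracer will prompt a check for residual charge, without automatic exclusion.

The expected reversal rests on thin evidence, laboratories do not all agree, and explanations based on pore structure are unconfirmed. Anyone following this plan should use step 6 to check it in their own casts. Our conclusions will not extend to charged supplements, which also undergo electrophoresis.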